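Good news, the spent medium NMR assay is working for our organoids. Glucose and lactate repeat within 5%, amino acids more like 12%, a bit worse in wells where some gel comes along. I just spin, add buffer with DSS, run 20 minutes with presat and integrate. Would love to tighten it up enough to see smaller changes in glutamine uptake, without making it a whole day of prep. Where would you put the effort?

I'd put it into the protein background under the amino acids. Gel and any albumin in the medium add broad signals that affect small multiplets far more than glucose or lactate, which fits your worse wells.

Take medium from the top without touching the dome and spin before chilling, since cold gel redissolves. Then fit glutamine near 2.45 ppm with a local baseline, watching for neighbouring glutamate and pyroglutamate. DSS binds protein, so check whether its width or area varies, and if so quantify against about 1 mM maleate instead.

Next, split one pooled medium into five preps each of your current method and 3 kDa filtration, and also run the unfiltered tubes with CPMG at about 80 ms. CPMG adds no prep but needs calibration in medium. Filtering adds about an hour per batch, including rinsing out glycerol, with the standard added afterwards. Keep the simplest option that gets near 5%. Rerun one tube five times too, because if that alone gives 12%, you need more scans or better fitting.

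Uptake is a small difference between large numbers, so less medium or a longer incubation may help most. Aim for 20 to 30% depletion, and compare against gel-only wells on the same plate to cover evaporation and spontaneous glutamine breakdown. If your medium uses GlutaMAX, measure the dipeptide as well, since its cleavage releases glutamine and masks uptake.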